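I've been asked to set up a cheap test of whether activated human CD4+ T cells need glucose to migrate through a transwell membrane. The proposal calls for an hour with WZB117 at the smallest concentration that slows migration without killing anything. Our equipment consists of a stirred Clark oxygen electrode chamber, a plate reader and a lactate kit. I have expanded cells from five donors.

Slower migration could reflect lost respiration, and a live cell count wouldn't reveal that. WZB117 can reduce these cells' oxygen use at 1 µM, roughly a hundredfold below what shuts glycolysis down. Not every lab sees the same thing, so I'll put both instruments to work.

Each chamber run gets fresh cells in glutamine medium lacking glucose. I'll record a baseline slope, add vehicle or one dose (1, 5, 12.5, 25, 50 or 100 µM), and read again after 25 minutes, keeping oxygen ample. The after/before ratio divided by vehicle's gives respiration retained. With no glucose to import, a decline points off-target.

Then I'll supply 1 g/L glucose and sample lactate over time, confirming that 4.5 g/L 2-deoxyglucose halts its accumulation. Inhibition is 1 − lactate rate(drug)/lactate rate(vehicle).

I'll keep a dose only if lactate production collapses while respiration and viability match vehicle across donors, including after an hour in migration medium. I doubt one exists, so I'm also ordering glucose-free medium for withdrawal and add-back transwells.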